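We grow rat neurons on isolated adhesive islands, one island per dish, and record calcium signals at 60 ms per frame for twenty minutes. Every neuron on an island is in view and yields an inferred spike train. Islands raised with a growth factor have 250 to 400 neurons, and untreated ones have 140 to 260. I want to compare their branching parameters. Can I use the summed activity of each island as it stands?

Yes, you can use all the cells and run ordinary multistep regression.

Unequal counts cause trouble when the recorded cells are a fixed subset of a larger network and their spikes are summed into slow frames. Together those conditions push m down, more strongly for smaller samples, and one then compares preparations at a common, sufficiently large count. You have slow frames, but you record every neuron of an isolated network. There is no unseen remainder, and frame summation alone is not expected to cause this bias. Your counts are the real sizes of the networks. Discarding cells to equalise them would introduce the very subsampling you are free of.

The standard procedure goes as follows.

1. Add up the spikes of all neurons on an island in each frame to get A(t).
2. For each lag k, regress A(t+k) on A(t) and keep the slope r_k.
3. Fit r_k = b·m^k. Use the same lags for all dishes, extending over several autocorrelation times, where τ = −60 ms/ln(m).
4. Check stationarity with two further fits, an exponential plus an offset and a straight line. Drop a recording if the offset cuts the squared residual by more than half, if the two τ estimates are separated by more than twice the smaller, or if the line fits better than the simple exponential. A clearly decaying curve should not be dropped just because its mean r_k is not significantly positive.
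5. Shuffle the frame order and make sure the slopes collapse to about zero.
6. Compare treatments with one m per island. Your frame intervals are identical, so no conversion is needed.

Report m as a value per 60 ms, alongside island size. The growth factor might change the dynamics partly by producing larger networks, but that would be a real property of the cultures.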